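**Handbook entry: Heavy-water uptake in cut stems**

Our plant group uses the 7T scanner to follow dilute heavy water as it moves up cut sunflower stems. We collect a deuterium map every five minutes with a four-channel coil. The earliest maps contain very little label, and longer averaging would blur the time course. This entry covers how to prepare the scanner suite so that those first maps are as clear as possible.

1. **Have facilities find and label the magnet room lighting breaker.** It may be in the technical room. The wall switch can leave lamp drivers powered, so even a dark room may contain interference near 46 MHz. Good proton images do not exclude this.

2. **Get approval to operate it.** Oxygen monitoring, ventilation, the intercom and emergency lighting must remain available, because staff depend on them.

3. **Load a phantom, shut the RF door and fix the gain and bandwidth.** This keeps changes in setup from being mistaken for changes in interference.

4. **Record deuterium noise without transmitting with lights on, wall switch off and breaker off.** The last state is the essential reference, since the first two can match while sharing the same interference. Repeat the cycle to separate real differences from drift.

5. **Examine each channel's standard deviation and spectrum, and the covariance between channels.** Interference can appear as a raised floor, narrow peaks or correlated noise.

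6. **Divide each state's standard deviation by the breaker-off value to obtain R.** That state keeps 1/R of the signal-to-noise ratio and needs R² times the averaging. If R were 1.4, a five-minute map would need nearly ten minutes.

7. **Unless the wall switch is equally quiet, turn the breaker off at every session.** Do so after mounting the stem and closing the door, even if the lamps are already dark. Restore it after acquisition, so that you can unload safely.

8. **Before each series, check a short noise scan against a similarly loaded breaker-off reference.** Any remaining excess calls for checking other powered equipment and the door seal.

9. **Keep the same room state for prescans and calibration phantoms.** Coil weights transfer only when noise covariance is similar.

10. **Retest after lighting changes.** This practice rests on one installation, and no general benefit is established. If isolation makes no repeatable difference, use the wall switch.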